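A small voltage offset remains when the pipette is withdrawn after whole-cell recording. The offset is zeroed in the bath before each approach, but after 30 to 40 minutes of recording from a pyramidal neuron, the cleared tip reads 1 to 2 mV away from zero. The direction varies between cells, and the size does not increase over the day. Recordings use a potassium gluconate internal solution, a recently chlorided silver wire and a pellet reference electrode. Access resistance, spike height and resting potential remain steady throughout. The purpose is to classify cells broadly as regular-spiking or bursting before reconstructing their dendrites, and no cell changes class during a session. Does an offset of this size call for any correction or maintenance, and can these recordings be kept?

The recordings can all be kept, and no correction or extra maintenance is needed. A drift of 1 to 2 mV over 30 to 40 minutes is normal, reflecting small changes in electrode potentials and at the used tip. Its varying direction and lack of growth over the day argue against a failing wire or reference.

An error this small will not affect classification as regular-spiking or bursting. In current clamp, it shifts the reported voltage without itself changing the cell's firing, and the steady access resistance, spike height and resting potential all indicate sound recordings. Subtracting it afterwards would gain little, since its time course is unknown.

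Continue zeroing before each approach and note the final offset for each cell. Rechloriding the wire or checking the pellet becomes worthwhile if offsets approach 5 mV or start growing steadily in one direction.

The liquid junction potential, typically around 15 mV with potassium gluconate, is a separate matter that zeroing in the bath does not remove from whole-cell readings. It does not alter the classification either, so simply state in the methods whether voltages were corrected for it, and proceed with the reconstructions.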